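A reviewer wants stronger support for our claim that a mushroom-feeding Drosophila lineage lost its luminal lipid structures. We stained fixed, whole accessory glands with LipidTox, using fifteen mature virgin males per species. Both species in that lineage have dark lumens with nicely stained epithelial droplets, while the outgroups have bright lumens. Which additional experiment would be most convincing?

Most people would stain more males beside a positive control, but that cannot settle this. A fixed gland wall may stop dye in certain species, and extra males would have the same wall. Your outgroups validate the reagents and imaging, while the epithelial droplets show only that dye arrived at the tissue. Both species are unknown until you put dye directly onto their secretion.

1. Start with bright-field and differential interference contrast (DIC) views of the lumen, ideally including unfixed, living glands. Dense globules that failed to stain suggest an access problem. Spheres alone do not establish lipid.
2. Run the experiment that matters most, which is staining opened glands. Using mature virgin males again, fix in 4% paraformaldehyde for 20 minutes, cut or puncture the epithelium, and incubate in 1:50 LipidTox in PBS for one hour. Use transmitted light to make sure the contents have not escaped, and take images near the opening. Open outgroup glands in parallel to demonstrate that the structures tolerate this. Do not substitute detergent or solvent, which could remove the lipid.
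3. Stain another opened set with 1:100 LysoTracker Deep Red for one hour. Although not specific for lipid, it marks these structures and guards against a problem with one dye.
4. Recode each species. Neutral lipid staining of luminal structures means present, and its appearance only after opening points to restricted access. Absent requires negative exposed contents with both dyes and no outgroup-like structures by DIC. If the methods disagree, retain unknown and infer no loss.

Send the reviewer the intact, opened, DIC and second-dye results for both species, with any other luminal material described separately. Word a confirmed negative as "no detectable neutral lipid structures", because polar or finely dispersed lipid could remain. Little is known about how common the barrier is or what causes it, so your claim may well survive, but you need the opened glands to find out.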